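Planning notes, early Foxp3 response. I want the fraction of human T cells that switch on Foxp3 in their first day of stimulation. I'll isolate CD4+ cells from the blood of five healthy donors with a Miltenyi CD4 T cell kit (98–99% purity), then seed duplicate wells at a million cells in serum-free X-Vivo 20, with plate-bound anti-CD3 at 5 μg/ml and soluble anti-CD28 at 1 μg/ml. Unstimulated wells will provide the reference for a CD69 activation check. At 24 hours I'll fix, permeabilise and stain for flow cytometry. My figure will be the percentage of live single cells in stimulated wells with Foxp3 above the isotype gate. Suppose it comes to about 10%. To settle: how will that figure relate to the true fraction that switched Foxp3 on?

A stain at 24 hours shows which cells contain Foxp3, whenever they made it, so the first thing to estimate is how many were positive at seeding. Impurities are one possible source, but they make up only 1–2% of the preparation and are mostly Foxp3-negative cell types. Even if one in twenty were positive, they would add just 0.1 percentage point.

The larger source is the correctly purified cells. A total CD4 kit retains regulatory T cells, which already express Foxp3 and make up roughly 4–8% of blood CD4 cells. Each well therefore starts with about 40,000–80,000 positive cells, against about 100,000 at the end. Stimulation maintains or raises their Foxp3, and there is essentially no division in the first day to dilute them. Some may die without added IL-2, but nearly all would have to disappear for your figure to represent new expression. Meanwhile, induction in conventional cells is under way at 24 hours but generally peaks later.

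The isotype gate could add a smaller error, since activation can raise background staining in ways an isotype matches imperfectly. The CD69 check confirms stimulation but cannot distinguish old Foxp3 from new.

Your 10% will therefore substantially overestimate the fraction that switched Foxp3 on, which is probably around 2–6% and could be near zero in a donor with many regulatory cells. Stain each donor's cells for Foxp3 at time zero and in the unstimulated 24-hour wells, and report the increase over baseline. That gives a net estimate, which can still be affected by differential survival and by dim regulatory cells brightening. To measure induction more directly, sort CD25-negative, CD127-high conventional CD4 cells, check their residual Foxp3, and stimulate those.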